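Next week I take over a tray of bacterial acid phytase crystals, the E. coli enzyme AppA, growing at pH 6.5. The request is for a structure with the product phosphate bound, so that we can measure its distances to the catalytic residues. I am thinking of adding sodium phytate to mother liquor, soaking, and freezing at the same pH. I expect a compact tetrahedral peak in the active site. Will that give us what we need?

A product complex arises when active enzyme hydrolyzes the substrate supplied to it and a released phosphate occupies the catalytic site. Soaking these crystals with phytate at pH 6.5 gives that complex.

I would need a different plan to capture the sulfated mimic, inositol hexakissulfate. It fails to appear after routine soaks, likely because it binds weakly at higher pH, and for that target I would soak and freeze at pH 3.0. A lone tetrahedral peak would then be a disappointment. Here phosphate is the very thing requested, so I have no reason to acidify anything.

I will prepare the phytate soak, check that its pH is still 6.5, transfer the crystals, and cryoprotect at that pH. Sulfate will stay out of my solutions because it looks so much like phosphate in a map. After confirming the peak in an omit map, I will refine phosphate into it and measure the contacts. I am going ahead with the substrate soak at the growth pH.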